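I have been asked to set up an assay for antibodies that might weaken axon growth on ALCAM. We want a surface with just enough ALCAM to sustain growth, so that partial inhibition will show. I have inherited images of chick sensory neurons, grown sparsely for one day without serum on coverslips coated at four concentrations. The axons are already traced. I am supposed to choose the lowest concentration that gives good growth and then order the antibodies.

The assay only works if growth depends on ALCAM, and these tracings cannot establish that. Glass supports attachment and axons even in sparse, serum-free, one-day cultures, apparently because cells lay down their own proteins. My lowest coat might look good while contributing nothing, and I would then discard an effective antibody. Leaving out polylysine would not fix this. I need a surface where ALCAM is the only foothold.

1. I will get glass with hexagonal arrays of roughly 5 nm gold dots, made by block copolymer micelle nanolithography, and inspect each batch by electron microscopy.
2. I will request spacings of 30, 55, 70, 85 and 140 nm. With one protein per dot, density per µm² is 1.155 × 10⁶/d², with d in nanometers, giving about 1,300 down to 60. I will adjust this range to run from near native membrane density to failed attachment.
3. I will cover the glass between dots with polyethylene glycol (PEG), using a PEG-silane. This is the step that removes the background.
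4. I will bind a thiol-nitrilotriacetic acid linker to the gold and load it with nickel.
5. I will add ectodomain, His-tagged at its membrane-proximal end so that it faces outward, at 1 µg/mL in PBS overnight at 4°C. After five 15-minute washes, I can plate.

PEG alone must stay essentially cell-free, and immunostaining, cells and axons must stop at the pattern's edge. Laminin will be my positive control. Results differ among labs, so I will also measure how much bare glass supports in our hands.

I will score attachment and axon length separately, adding spacings around any threshold or dip. Only then will I pick the sparsest pattern that reliably supports axons and test the antibodies on it.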